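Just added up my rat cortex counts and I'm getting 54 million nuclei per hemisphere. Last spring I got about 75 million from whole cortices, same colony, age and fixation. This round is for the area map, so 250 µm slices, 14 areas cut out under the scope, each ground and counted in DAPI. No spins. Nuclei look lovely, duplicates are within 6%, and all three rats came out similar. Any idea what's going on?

My best bet is the slicing and subdividing itself. Small losses from handling many fragments can leave the sum a quarter or more short, even with no spins and every visible piece collected. A repeatable loss would give you exactly these lovely nuclei, tight duplicates and similar rats. First confirm that last spring's 75 million was also per hemisphere, since if it covered both, your counts have gone up and I'd check the volume factors.

Each step's share is uncertain, but I'd check these.

1. The 14 areas may not add up to the whole cortex. Strips between areas, the poles, incomplete end slices and trimmed deep layers all count, as does any white matter, piriform cortex or hippocampus included last spring. Collect all leftover cortex in a remainder tube, keeping white matter separate.

2. Small samples lose proportionally more on glass and tools, and you now pay that cost 14 times. Pool each area's pieces in one small homogenizer, sample directly from it, and use low-binding tips. If you must transfer, rinse it two or three times into the sample.

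3. Slicing destroys some nuclei at each cut face and sheds fragments into the bath. The blade alone should cost only a few percent. Use a fresh blade and a slow advance, or thicker slices if the map allows.

4. Small volumes are easy to misjudge. Weigh each tube empty and full to get the true final volume, including rinses and DAPI.

If you have weights, compare the summed pieces with last spring's cortices. About 28% less mass at the same nuclei per milligram means missing tissue, while similar mass means processing loss or a volume error.

Some gap will probably remain, so in each new rat, grind one cortex whole and map the other, matching outer boundaries and white matter. Divide the intact total by the summed counts, including the remainder, and multiply each area by that rat's factor before averaging. If the factors agree and your workflow is unchanged, apply their mean to your first three rats as an estimate. Report raw counts and factors too. Scaling assumes symmetric hemispheres and equal proportional loss, so it cannot repair extra loss from the smallest areas.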